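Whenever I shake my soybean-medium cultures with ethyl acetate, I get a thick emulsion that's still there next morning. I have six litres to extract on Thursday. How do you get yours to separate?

Centrifuging is the most reliable fix, and for Thursday I'd spin the cultures before adding any solvent. Soy solids, protein and mycelium stabilise these emulsions, and 15 to 20 minutes at about 4,000 g removes much of the trouble. Extract the pellet separately with acetone or methanol, since your compound may be there too.

Dissolve 100 to 200 g of NaCl per litre of supernatant, then extract three times with half a volume of ethyl acetate, inverting gently and venting often. Try 50 mL beforehand to check separation and recovery.

If an emulsion still forms, collect just that layer and spin it for ten minutes in capped, solvent-compatible tubes, such as polypropylene, in a centrifuge approved for flammables. Filtering through a Celite pad also works well, and either should rescue the batch you already have. Waiting overnight rarely helps and gives sensitive compounds time to degrade.

For six litres, resin is a good alternative if you have some. Stir methanol-washed, water-rinsed HP-20 or XAD-16 into the clarified broth at 20 to 50 g/L for a few hours or overnight. Filter it off, rinse with water and elute with methanol or acetone. After evaporation, you can partition the residue in a few hundred millilitres. Keep the spent broth until you've confirmed that your compound came out.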